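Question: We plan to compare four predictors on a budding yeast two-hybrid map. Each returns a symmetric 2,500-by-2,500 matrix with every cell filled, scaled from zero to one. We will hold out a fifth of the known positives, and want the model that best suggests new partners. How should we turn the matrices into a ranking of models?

Best answer: Your cells include two kinds of case, which may differ greatly in difficulty. A combined score then reflects the mix as well as the quality you want. Compression tests on protein gels are comparable: a gel can seem to have a weak network, probably because it holds bubbles.

Your hidden variable is each model's share of self-pairs. These are far more often positive in human maps, and plausibly in yeast, so a model could lead while suggesting almost no partners.

Check the positive rates on and off the diagonal, and count self-pairs in each top list. Remove the diagonal and training pairs from the candidates, and self-interactions from the held-out positives. Rank the models by precision in a newly drawn top 500, and assess homodimers separately.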